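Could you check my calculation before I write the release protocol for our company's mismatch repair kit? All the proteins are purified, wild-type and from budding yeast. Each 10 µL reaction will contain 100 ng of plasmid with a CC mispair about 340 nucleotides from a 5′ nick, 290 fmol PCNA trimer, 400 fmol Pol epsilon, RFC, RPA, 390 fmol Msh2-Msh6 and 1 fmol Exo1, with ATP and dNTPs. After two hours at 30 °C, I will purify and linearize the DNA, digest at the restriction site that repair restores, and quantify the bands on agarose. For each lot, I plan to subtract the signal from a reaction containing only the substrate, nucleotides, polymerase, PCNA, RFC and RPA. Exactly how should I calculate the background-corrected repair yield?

I first need to know what the gel measures. After linearization, unrepaired DNA stays full length and repaired DNA gives two fragments. Stain intensity follows mass, so the two fragments together represent the repaired fraction without any length correction.

Next I wonder whether the blank misses something. It captures substrate that already cuts and any synthesis through the mispair from the nick, which should be slight because Pol epsilon displaces strands poorly. But it omits Exo1, which can excise from a 5′ nick without mismatch recognition. Refilling that gap would restore the site too.

Is 1 fmol enough to matter? Assuming a 3 kb plasmid at 650 g/mol per base pair, 100 ng divided by 1.95 million g/mol is about 51 fmol. Converting a tenth would require 5.1 × 340, or roughly 1,700 nucleotides per Exo1 molecule, which over 7,200 seconds is 0.24 per second. That is conceivable, so the arithmetic alone doesn't settle it. However, enzyme this scarce must repeatedly rebind, and RPA restrains unassisted excision, so I expect little of it to reach the mispair. CC is a relatively weakly recognized mispair, but Msh2-Msh6 is in about 390/51, or eightfold, excess, which favours stimulated excision.

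I would therefore keep your subtraction. For each lane, subtract local gel background and calculate F as the sum of the two fragment intensities divided by that sum plus the full-length intensity. The corrected yield, as a percentage of input, is 100 × (F of the complete reaction − F of the blank). Subtract these fractions rather than raw intensities, so that recovery and loading differences cancel.

I am confident in that formula and moderately confident that the yield will mostly reflect mismatch-directed repair. Before finalizing the protocol, I would run one reaction lacking only Msh2-Msh6, and adopt it as the lot blank if it clearly exceeds yours.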